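How inactive must a negative control be? Neuroscientists map connections with a tracer whose receptor should appear only in chosen cells. Nearby cells apparently make just enough to admit it, although their accompanying tag is too faint to stain, and they are mistaken for connected partners.

Cell biologists meet a related difficulty with a plant hormone receptor redesigned for another chemical. The original hormone still activates it weakly, probably because some affinity survives, and lowering the dose restores useful selectivity. A sensitive response exposes the remainder in one case, and a large dose in the other.

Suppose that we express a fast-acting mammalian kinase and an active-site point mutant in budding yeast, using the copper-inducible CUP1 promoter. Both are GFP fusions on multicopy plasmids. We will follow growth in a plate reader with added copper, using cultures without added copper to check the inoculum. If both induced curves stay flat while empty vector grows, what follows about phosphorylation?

The design counts on two reductions being total, although either remainder could be magnified. Uninduced kinase resembles the stray tracer receptor, since scarce molecules may suffice. Induced mutant resembles the redesigned receptor at high dose. Phosphorylation could thus appear unnecessary while causing all the inhibition.

For this kinase, that possibility needs testing. It is suggested by potent Rho-modifying glycosyltransferases under GAL1, where wild type can inhibit on glucose, probably through leak, and galactose stops even the mutant. Two flat curves therefore leave the question open. Match starting densities directly, and compare wild type, mutant and vector without added copper. If only wild type lags across independent transformants, and the mutant protein is made, catalytic dependence is supported. If both grow normally, titrate copper to seek a dose that separates them.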